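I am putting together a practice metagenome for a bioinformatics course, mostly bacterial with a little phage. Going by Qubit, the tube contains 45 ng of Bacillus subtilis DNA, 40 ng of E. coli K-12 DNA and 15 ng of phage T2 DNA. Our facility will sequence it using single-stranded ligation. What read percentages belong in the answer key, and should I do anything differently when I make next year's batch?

Your read percentages arise in two stages: the concentration assay determines what enters the tube, and the library determines what survives. Here the first matters most. T2, like T4, carries glucosylated hydroxymethylcytosine, and Qubit seems to underestimate DNA of that kind around threefold. Ligation passes much of the unnoticed surplus along, typically giving a minority component two to three and a half times its planned share. Near-disappearance is what you would expect from multiple displacement amplification.

Copying the recipe into the key would therefore mislead your students. Multiply T2's mass by 3, leave the bacteria alone, and divide by the new total of 130 ng. This predicts about 35% T2, 35% Bacillus and 31% E. coli. Ordinary bacterial methylation does not justify a correction.

The factor comes mainly from T4, whose glucosylation differs from T2's, so check yours. Remove RNA and free nucleotides, find each stock's absorbance-to-Qubit concentration ratio, and divide T2's ratio by the typical bacterial one.

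Next year, mix the clean stocks by absorbance and omit the multiplier.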